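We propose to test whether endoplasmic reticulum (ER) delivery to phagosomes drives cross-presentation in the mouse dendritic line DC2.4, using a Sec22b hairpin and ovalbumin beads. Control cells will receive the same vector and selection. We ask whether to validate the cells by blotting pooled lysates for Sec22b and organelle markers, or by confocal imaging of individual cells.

Review: Transduction stress would worry most readers, but your matched control covers it.

My concern is that you remove a shared component and blame one of its uses, when others may fail too. The S94A mutation in the gene regulator YAP, meant to detach its partner TEAD, also weakens association with another, SRF, making TEAD seem necessary where it isn't. Your hairpin could similarly exaggerate ER delivery by damaging a second compartment.

In marrow-derived cells, Sec22b knockdown can nearly remove IRAP/syntaxin 6 storage endosomes despite normal ER and lysosome markers. IRAP deficiency alone speeds phagosome maturation and reduces cross-presentation. The endosome loss rests on one hairpin, and your line needs checking.

Choose imaging, since lysates hide location and average over uneven knockdown. Stain IRAP and syntaxin 6 alongside Sec22b, keep acquisition settings fixed, and plot each against Sec22b per cell. If both fall with it, withhold the ER attribution.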